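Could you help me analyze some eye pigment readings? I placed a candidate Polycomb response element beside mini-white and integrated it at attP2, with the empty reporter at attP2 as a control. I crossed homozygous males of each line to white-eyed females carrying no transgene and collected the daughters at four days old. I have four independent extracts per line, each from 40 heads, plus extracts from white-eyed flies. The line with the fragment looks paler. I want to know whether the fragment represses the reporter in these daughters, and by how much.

A hasty result from a mini-white assay can miss silencing by assuming that two reporter copies should give twice the pigment of one. That problem arises when homozygotes are compared with heterozygotes, because at some landing sites the empty reporter rises far more than twofold. Your flies, however, had mothers with no transgene. Every daughter carries one copy, so the ordinary comparison of test and control is right.

1. Confirm that both lines were reared under the same conditions and extracted in the same volume. You have already matched site, age, sex and head number.
2. Subtract the mean reading of the white-eyed extracts from each measurement.
3. Calculate the mean and standard error for each line, treating each independent extract as one replicate. Your sample size is four per line.
4. Divide mean control pigment by mean test pigment. This is the repression index. Values above 1 indicate repression, and values below 1 indicate activation. An index of 3, for instance, would mean that the fragment leaves a third of the pigment.
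5. Carry through the uncertainty from both lines. The relative standard error of the index is approximately the square root of the sum of their squared relative standard errors. Use it to form a confidence interval with a t multiplier suited to your small sample, and see whether the interval excludes 1.
6. Check that the test readings sit clearly above background. If they do not, report strong repression without a precise fold value.
7. Report both pigment values, the index and its interval.

If the index is clearly above 1, you can conclude that the fragment reduces the output of a single reporter copy in the adult eye at attP2. Polycomb dependence and function at the native locus are separate questions. The extracts you already have are enough to answer the one you asked.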